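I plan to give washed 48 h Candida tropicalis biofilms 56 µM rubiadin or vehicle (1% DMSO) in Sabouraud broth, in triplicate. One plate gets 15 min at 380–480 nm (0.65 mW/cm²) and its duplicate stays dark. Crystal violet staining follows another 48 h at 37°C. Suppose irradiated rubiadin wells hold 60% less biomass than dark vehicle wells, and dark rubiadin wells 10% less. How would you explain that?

Let's start with what separates irradiated rubiadin wells from dark vehicle wells. We have changed the drug, the light and the plate, while DMSO is matched. The dark rubiadin wells put the drug's own effect at about 10%, so could light alone supply the rest?

Blue light can excite yeast porphyrins and flavins, or flavins in the broth, and that wouldn't cancel against a dark control. But 0.65 mW/cm² for 900 seconds gives us only about 0.6 J/cm², whereas inhibiting Candida without an added sensitiser generally takes tens to hundreds. Even complete absorption would warm a few millimetres of broth by roughly half a degree at most. Neither could plausibly halve the biomass, and our irradiated vehicle wells check both, along with any difference between plates. We expect them to sit close to dark vehicle.

So we would explain this as photosensitisation by rubiadin, with little dark activity. It absorbs in this band and can generate singlet oxygen and superoxide, which damage the cells. Light takes us from 90% to 40% of control biomass, a drop of about 55%. Since we stain 48 hours later, that could include both detachment and reduced growth, so it isn't a percentage killed.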